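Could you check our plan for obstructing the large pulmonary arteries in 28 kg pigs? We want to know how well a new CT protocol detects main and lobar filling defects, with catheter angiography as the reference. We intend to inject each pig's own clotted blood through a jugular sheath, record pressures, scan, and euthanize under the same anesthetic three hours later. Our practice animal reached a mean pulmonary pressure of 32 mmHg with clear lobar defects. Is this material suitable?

Yes, use autologous clot. It becomes a poor choice when obstruction and severe hypertension must persist for weeks, because the pig dissolves it. That goal would justify repeated embolization with long silk strands. Your experiment ends after three hours, while bulky clots will still be present, and real thrombus is exactly what your scan needs to detect.

1. Draw blood before giving any heparin, and let it clot in sterile tubing wide enough to make lobar-sized emboli.
2. Record baseline pulmonary pressure, systemic pressure and cardiac output under steady ventilation, and take a baseline scan.
3. Inject the clots one at a time, letting the pressures settle between injections.
4. Stop once angiography shows the defects you need, or earlier if output or systemic pressure falls, since acute right ventricular failure is possible.
5. Perform CT and reference angiography close together, because clots can shift, and confirm their positions at necropsy.

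There is no reason to push beyond 32 mmHg when the defects are already clear.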